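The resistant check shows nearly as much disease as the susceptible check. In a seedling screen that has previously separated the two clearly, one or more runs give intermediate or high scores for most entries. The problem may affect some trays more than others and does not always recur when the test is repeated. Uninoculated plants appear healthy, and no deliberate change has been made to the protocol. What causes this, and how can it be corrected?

Most likely the disease pressure has crept high enough to overwhelm the resistance, through the inoculum or the conditions after inoculation. Healthy uninoculated plants argue against contaminated seed or compost. I would check these in order:

- The dose may be too high or uneven. Count every batch, standardise culture age, keep the suspension mixed and apply a fixed volume per plant. Suspect this when whole runs fail or scores follow inoculation order.
- Some trays may be hotter or wetter, which favours disease and can switch off some resistance genes. Log temperature at plant height, fix the humid period and drain trays equally. Suspect this when scores follow position.
- Seedlings may be younger or softer, especially in dull weather. Inoculate at a set leaf stage and keep light and feeding steady.
- Scoring may be too late, letting partially resistant plants catch up. Score when the susceptible check first reaches its usual severity.

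To separate these, test just the two checks at the usual dose, a third and a tenth, with about ten plants each in two bench positions, and score every couple of days. Adopt the lowest dose that reliably gives severe disease in the susceptible check. If nothing restores the gap, return to a stored isolate and verified check seed, as either may have become mixed.

From now on, put both checks in every tray, and repeat any tray where they fail to separate.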